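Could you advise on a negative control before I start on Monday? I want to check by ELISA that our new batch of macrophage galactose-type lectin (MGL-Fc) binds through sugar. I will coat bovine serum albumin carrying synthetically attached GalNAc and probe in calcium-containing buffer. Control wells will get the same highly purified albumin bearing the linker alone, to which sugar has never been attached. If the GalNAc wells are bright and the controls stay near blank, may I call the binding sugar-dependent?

Yes. Controls in these assays become misleading when they are made by treating a glycoprotein with periodate. That leaves chemically altered glycans behind, and on some plate-bound mollusk hemocyanins it actually raises MGL binding. Your control involves no such treatment. Albumin is naturally unglycosylated, and your linker-only version never received a sugar, so GalNAc is the difference between the wells.

Coat both proteins at equal concentration and probe as planned. Subtract the linker-only signal and report the remainder as GalNAc-dependent binding.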